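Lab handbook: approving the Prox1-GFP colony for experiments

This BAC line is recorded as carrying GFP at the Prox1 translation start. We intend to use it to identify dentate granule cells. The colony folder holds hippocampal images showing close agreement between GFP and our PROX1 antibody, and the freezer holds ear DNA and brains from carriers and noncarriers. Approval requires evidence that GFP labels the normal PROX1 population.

1. Inspect single confocal planes from both genotypes at normal and high gain. PROX1 belongs in nuclei, so staining that outlines green dendrites suggests reporter detection. High gain reveals weaker native signal.

2. Sequence a PCR product spanning the 5′ untranslated region and GFP, and check its translation against the immunogen. Records can omit retained codons, and a recognized PROX1 fragment would make the existing images agree regardless of fidelity.

3. Transfect any fusion into PROX1-negative cells and stain them, with plain GFP as a control. This tests recognition directly.

4. If the fusion stains, reject the overlap as evidence. Use calbindin as an independent marker, with PROX1 in noncarriers and GFP in age-matched carriers.

5. Divide double positives by all PROX1-positive or GFP-positive cells for composition, and by all calbindin-positive cells for coverage. Compare genotypes in pups and adults, because a faithful reporter should follow maturation. Agreement supports matching populations without proving identity in each cell.

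6. Accept direct co-staining if the reporter lacks the antibody's epitopes and staining matches noncarriers, since the signals are then independent.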